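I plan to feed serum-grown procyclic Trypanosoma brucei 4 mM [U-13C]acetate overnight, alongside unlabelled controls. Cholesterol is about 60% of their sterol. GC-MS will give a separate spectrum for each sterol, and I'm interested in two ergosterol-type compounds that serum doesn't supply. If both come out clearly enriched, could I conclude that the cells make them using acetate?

Natural 13C may seem a concern, but your unlabelled controls account for it.

The abundant imported lipid is more interesting, because a small responding fraction can vanish when averaged with an unresponsive bulk. That probably explains why these cells' total fatty acids stay at background after overnight 13C, although 14C shows that they receive about as much acetate as sterols do.

Such masking requires the bulk to be included in the measurement. Your cholesterol has its own peak, and serum adds nothing to the two peaks you care about.

So yes, you could, and this is a job that 13C does well. Label as planned, plot each sterol's enrichment beside its control, and expect cholesterol to stay at background. Report the two enriched compounds as made by the cells, with acetate supplying some of their carbon.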